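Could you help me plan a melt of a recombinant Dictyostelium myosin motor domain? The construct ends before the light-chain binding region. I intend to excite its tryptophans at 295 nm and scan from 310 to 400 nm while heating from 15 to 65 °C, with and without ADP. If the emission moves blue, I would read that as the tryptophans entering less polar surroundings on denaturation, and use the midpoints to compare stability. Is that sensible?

Yes, that is a sensible reading. A blue shift becomes ambiguous when the fluorophore sits on a subunit that can come off and is bluer once free. AEDANS on the LC1 light chain of skeletal myosin heads behaves that way, with a difference of about 5 nm. Your signal comes from tryptophans within the motor domain itself, and your construct has no light chain to shed. Their shift follows the unfolding of the domain that contains them.

Prepare both samples at the same protein concentration in the same buffer, apart from the ADP. Heat them at the same rate, since the apparent midpoint of an irreversible transition depends on how fast you scan. Subtract the appropriate blank from each spectrum, plot peak wavelength against temperature, and repeat with fresh samples to see how closely the midpoints agree.

Then interpret a blue shift as a move into a less polar environment during denaturation, and compare the apparent midpoints just as you proposed.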